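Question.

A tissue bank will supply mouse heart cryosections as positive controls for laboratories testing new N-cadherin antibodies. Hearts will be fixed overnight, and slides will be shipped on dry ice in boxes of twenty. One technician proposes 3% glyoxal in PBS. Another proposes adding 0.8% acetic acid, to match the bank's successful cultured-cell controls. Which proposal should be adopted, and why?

Model answer. The argument for matching assumes that one treatment will perform equally on two materials. Yet the value of an additive depends on the specimen, so uniform processing can yield very unequal quality. When the product is a reference standard, its defects get blamed on whatever is tested against it.

The cell controls therefore cannot vouch for the heart slides. In mouse heart, this small addition of acid lowers N-cadherin signal-to-noise approximately sixfold, to about the poor level given by overnight paraformaldehyde. The evidence is limited and the mechanism unexplained, but recipients could well reject sound antibodies.

The first proposal should be adopted, because acid is no requirement of glyoxal fixation in heart. Each 50 mL needs only 3.75 mL of 40% glyoxal and 46.25 mL PBS, without ethanol, and keeps for a month in the dark at 4°C. Perfuse with PBS and then fixative before overnight immersion in the cold. Check sample slides with a trusted antibody against both 15-minute and overnight paraformaldehyde controls. Reserve acid for separate trials on other targets, and issue the plain-glyoxal sections.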